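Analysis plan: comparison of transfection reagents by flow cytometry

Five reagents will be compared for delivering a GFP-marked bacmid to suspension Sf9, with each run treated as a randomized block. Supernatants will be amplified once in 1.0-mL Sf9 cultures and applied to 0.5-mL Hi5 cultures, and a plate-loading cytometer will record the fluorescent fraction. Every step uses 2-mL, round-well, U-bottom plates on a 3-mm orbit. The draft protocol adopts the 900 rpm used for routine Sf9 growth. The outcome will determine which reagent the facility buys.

The protocol will be amended to 1,200 rpm for transfection, amplification and readout before any data are collected. Routine growth is a misleading guide here, because Sf9 become larger when infected and can then settle at 900 rpm, as can Hi5. The fluorescent fraction would partly reflect how well each culture stayed suspended. Mixing samples for the cytometer would erase the sediment without undoing its effects.

Each run will include spare wells of Hi5 and of swollen, infected Sf9 at their working volumes. These will be examined for deposits directly after shaking ends, and their upper liquid will be counted before and after resuspension. A deposit, or an increase beyond counting error, will disqualify the run. This local check is needed because the speed was established in only one laboratory.

Incubations will last no more than four days, with breathable seals, at 27 °C and about 70% relative humidity. A parallel flask will provide a reference titer. Reagents will be ranked by mean fluorescent fraction within qualifying runs, and settling will be ruled out before scatter is attributed to any reagent.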